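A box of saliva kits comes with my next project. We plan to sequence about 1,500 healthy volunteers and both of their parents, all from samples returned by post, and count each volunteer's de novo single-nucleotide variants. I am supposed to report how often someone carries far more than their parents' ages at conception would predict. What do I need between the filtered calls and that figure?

Simply counting outliers assumes that each parent's sample shows the genotype they were born with. In blood-sequenced rare disease trios, regional allele loss in a parent makes inherited variants look new, producing hundreds of calls that survive filtering. Saliva and healthy cohorts are untested, so I will run the check without assuming it explains the same share of outliers.

First I will regress counts on both parental ages with a negative binomial, identity-link model. I will flag high studentized residuals against t with N − 3 degrees of freedom at P < 0.05/N, for N trios.

The decisive step is plotting each flagged person's calls by position. Inside any cluster, I will calculate both parents' heterozygous-to-homozygous ratios and look for faint alternate reads at the called sites. A cluster coinciding with one parent's loss of heterozygosity is probably inherited, so that trio goes. So does any outlier with poor reads or data quality.

These trios distort the fit and can hide real outliers. I will refit without them and report the clean outliers as a fraction of retained trios.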